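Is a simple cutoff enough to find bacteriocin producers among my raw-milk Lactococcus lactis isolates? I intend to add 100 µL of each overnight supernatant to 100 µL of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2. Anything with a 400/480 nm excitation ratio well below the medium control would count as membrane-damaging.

First bring those supernatants to pH 6.2 using 1 M NaOH. Sour, lactate-rich broth can leave your sensor dim and peakless even in that MES, yet you still get a number to compare with your cutoff. This is known from one nisin-producing strain, where neutralizing prevents it, so don't assume your isolates are exempt.

Measure 520 nm emission after exciting at 400, 440 and 480 nm. Apply your cutoff only where the middle reading is lower than the mean of the outer two. Binning the other wells could lose real producers, so test those isolates again at pH 6.2.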